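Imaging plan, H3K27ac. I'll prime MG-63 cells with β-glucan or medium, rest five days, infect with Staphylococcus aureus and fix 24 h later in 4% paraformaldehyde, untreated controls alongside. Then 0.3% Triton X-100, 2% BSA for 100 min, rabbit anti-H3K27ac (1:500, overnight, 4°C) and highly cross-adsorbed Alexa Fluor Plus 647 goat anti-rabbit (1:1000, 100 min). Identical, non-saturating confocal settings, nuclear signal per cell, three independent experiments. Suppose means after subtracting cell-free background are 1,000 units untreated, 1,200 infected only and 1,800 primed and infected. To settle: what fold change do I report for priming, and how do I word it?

The comparison that isolates priming is between the two infected groups, since they differ only in β-glucan exposure. Before taking that ratio, it is worth asking whether anything other than H3K27ac contributes appreciably to the nuclear signal.

Non-specific antibody binding to the cells would survive subtraction of cell-free background. However, blocking and a highly cross-adsorbed secondary should keep it small beside an abundant histone mark. A shared contribution would also shrink the ratio: an illustrative 200 units in each group would make the true value 1,600/1,000, or 1.6, instead of 1.5. Creating the difference would require 600 extra units of sticking specifically in primed nuclei, which is implausible.

A more particular concern is staphylococcal protein A, which binds rabbit IgG and is not blocked by BSA, so cocci may stain brightly. They lie outside the nucleus, however, and confocal sectioning with a nuclear mask should exclude most of them. As a rough estimate, one coccus covers 0.5% of a nuclear cross-section, so even at ten times the nuclear brightness it would add only about 60 units. Explaining the difference would take around ten extra cocci inside the average primed nuclear mask. That is unlikely and would be obvious as bright dots in the images.

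The figure to report is therefore 1,800/1,200, or 1.5-fold, calculated within each experiment and given with its spread across the three. Suitable wording is: “At 24 h after S. aureus infection, mean nuclear H3K27ac immunofluorescence in β-glucan-primed MG-63 cells was 1.5 times that in unprimed infected cells, a 50% increase.” The 1.8-fold value against untreated cells combines priming and infection, while infection alone gives 1.2-fold. The statement should stay tied to infected cells, because the effect of priming without infection was not measured.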